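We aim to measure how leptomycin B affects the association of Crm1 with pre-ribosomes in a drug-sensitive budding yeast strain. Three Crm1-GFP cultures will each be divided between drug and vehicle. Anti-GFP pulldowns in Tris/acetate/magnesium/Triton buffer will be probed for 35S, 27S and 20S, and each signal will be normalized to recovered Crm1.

The vehicle samples must pass a cargo check first. The planned buffer can yield no detectable pre-ribosomes even without drug, leaving no baseline from which to measure inhibition.

We will divide vehicle-treated tagged and untagged extracts between that buffer and 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF, 0.1 mM sodium orthovanadate, protease inhibitors and 0.2% NP-40 Alternative. Crm1-GFP recovers all three precursors in this mixture without supplementary Ran. After two hours of binding at 4°C with RNase inhibitor and four washes, one fifth will be blotted for Crm1 and the rest for RNA. Enrichment will be compared at similar bait recovery.

If Crm1 itself is missing, we will repair the capture step. If the Tris buffer enriches 20S and 27S over untagged samples, we will retain it. If neither buffer does, we will defer the drug comparison. If only phosphate does, we will run both drug and vehicle samples in phosphate.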